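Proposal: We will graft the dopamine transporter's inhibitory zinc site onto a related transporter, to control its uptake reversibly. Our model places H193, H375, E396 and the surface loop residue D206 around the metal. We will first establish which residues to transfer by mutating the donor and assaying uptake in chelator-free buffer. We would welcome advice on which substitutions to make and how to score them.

Review: Sequestration of zinc by a chelator would be my first query, but your buffer disposes of it. The weaker link is inferring where a residue sits from how its replacements behave. Each replacement both subtracts the old chemistry and supplies new chemistry, and an effect of the second is easily credited to the first. A responsive D206 mutant could thus persuade you to transplant the wrong stretch of loop and leave a real ligand behind.

The risk is concrete. At this position alanine can be silent while lysine and cysteine reduce zinc potency, yet structural evidence favours D191 as the fourth ligand. Not all laboratories' results agree, so the proposal should include its own check.

Please score alanine mutants first, and state that modest lysine or cysteine effects will not reinstate a candidate whose alanine is silent. Such silence should prompt a review of the model, although it cannot exclude contact. Add D191 to the panel, verify surface expression, and titrate from submicromolar to millimolar zinc against wild type and an essential-ligand mutant. Fix the graft's boundaries only after comparing those curves with each aspartate's distance from the metal in zinc-bound structures.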